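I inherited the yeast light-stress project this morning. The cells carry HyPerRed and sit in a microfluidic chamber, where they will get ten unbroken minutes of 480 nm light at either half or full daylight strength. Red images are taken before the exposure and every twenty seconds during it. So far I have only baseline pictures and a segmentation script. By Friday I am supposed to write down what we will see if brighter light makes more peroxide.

My instinct is to write "brighter cells," but the stimulus also hits the sensor and bleaches it. Oxidation buys me twofold at best, and the losses continue for the whole exposure. So I should predict a shoulder lasting a couple of minutes, followed by a steady slide. Full strength should end below half strength, despite making more peroxide. That shape rests on little evidence, so I'll time it in our chamber. I won't draw an opening spike unless our controls show one.

Where does that leave the peroxide? It lies in the gap between HyPerRed and a probe that bleaches similarly but cannot respond. I therefore need C199S cells filmed on the same schedule and settings at both strengths.

I'll scale every cell's median to its own pre-light value, then divide each sensor cell by the average scaled C199S value for that frame and strength. If the sensor kept 65% and the control 50%, I would get 1.3. Friday's prediction is that stronger light pushes the raw curve lower and this ratio higher.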